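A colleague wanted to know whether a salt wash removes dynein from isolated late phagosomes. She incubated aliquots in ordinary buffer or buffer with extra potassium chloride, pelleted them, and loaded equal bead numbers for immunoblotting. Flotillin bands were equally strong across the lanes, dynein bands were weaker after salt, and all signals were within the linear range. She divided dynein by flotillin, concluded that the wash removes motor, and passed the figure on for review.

Dividing by a membrane marker is most people's first choice, and it is correct here. Relative to control, the quotient equals the share of dynein remaining divided by the share of flotillin remaining. Her lanes contain equal numbers of beads and equal flotillin, so the second share is one and the quotient measures dynein retention directly.

This calculation goes wrong when a treatment removes the marker. Cholesterol extraction, for example, can halve flotillin and Rab7 on late phagosomes while merely spreading out their dynein. That produces an apparent twofold motor gain on organelles that move poorly. The effect is not consistent across laboratories, so check marker signal per bead for whichever treatment you use. Her blot already supplies that check, and she extracted no cholesterol.

She should keep the analysis. For each preparation, she can divide the background-corrected salt ratio by the buffer ratio and multiply by 100 to obtain percent dynein retained, then show the variation between preparations. Her reading that salt removes motor is sound.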